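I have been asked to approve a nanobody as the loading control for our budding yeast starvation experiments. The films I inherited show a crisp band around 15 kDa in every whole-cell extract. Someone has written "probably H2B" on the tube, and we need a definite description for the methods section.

Can I trust that label? Even after denaturation, a crisp band might need two proteins, since H2A and H2B could reunite on the membrane. A nanobody specific for their dimer would miss pure H2B.

I'll blot all four yeast histones individually beside equimolar H2A/H2B and H3/H4 mixtures, matching each histone's load throughout. If only a pair reacts, I'll check that soluble partner overlaid on a blotted subunit restores signal, and that ELISA detects only the complex. Precedent is slim, so those checks will decide what I write.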